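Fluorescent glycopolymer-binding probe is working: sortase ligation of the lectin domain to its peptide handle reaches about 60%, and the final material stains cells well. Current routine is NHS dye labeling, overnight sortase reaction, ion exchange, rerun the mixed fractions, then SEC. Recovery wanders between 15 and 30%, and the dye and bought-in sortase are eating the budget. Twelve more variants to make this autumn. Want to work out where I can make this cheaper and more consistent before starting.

Move the dye labeling to after ligation and ion exchange. NHS labeling creates a mixture of charge states, which probably blurs the separation of ligated from unligated lectin and explains the reruns and variable recovery. You also spend about 40% of your dye on protein that never ligates.

I'd try this on one variant first:

- Make your own His-tagged sortase. A liter of E. coli typically gives tens of milligrams, enough for the whole series. The pentamutant is fast, while the heptamutant is useful if you need to avoid calcium.
- Start with 50 µM lectin, 250 to 500 µM peptide and 1 to 2.5 µM pentamutant in HEPES saline at pH 7.5 with 5 mM CaCl2. Check a gel at 15, 60 and 180 minutes, because overnight incubation can lose product to hydrolysis.
- Remove the sortase promptly and run ion exchange once. If ligation removes a His tag from your lectin, a nickel pass can capture both enzyme and unreacted protein and may replace that column, although hydrolyzed lectin will pass through too.
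- Label the purified product at about 2 mg/mL in amine-free buffer at pH 8.3, using three to five equivalents of dye for an hour. Including the lectin's free sugar ligand can protect its binding site.
- Remove dye and sugar by desalting, keeping SEC for variants that aggregate or give background staining. Aim for one to two dyes per protein, and compare staining with your current probe.

The main catch is that any amines on the handle will now be exposed to dye. If they matter for function, order the peptide with a single dye already attached. That also gives the most consistent brightness across variants, but price it first, since the peptide is used in excess.

For the twelve variants, buy one lot of dye and store it as dry, single-use aliquots, because hydrolyzed NHS ester is another common source of variation. Run small ligations in parallel before scaling up to catch the difficult ones cheaply.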